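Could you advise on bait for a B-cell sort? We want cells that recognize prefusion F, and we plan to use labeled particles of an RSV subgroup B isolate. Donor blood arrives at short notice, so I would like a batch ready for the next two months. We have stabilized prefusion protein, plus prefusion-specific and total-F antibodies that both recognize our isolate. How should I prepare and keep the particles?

Most people would first try refrigerating untreated virus to spare its epitopes. However, F refolds irreversibly without any treatment, so your bait could miss the cells you want. On A2, prefusion F is almost gone within three days and can be scarce after sonication. Your isolate may differ, and the evidence is narrow, so measure it.

Titrate particles and standard in a sandwich ELISA with noncompeting capture. For each detector, multiply the standard concentration by the sample dilution factor at the same linear-range absorbance. Divide prefusion F by total F.

Choose your harvest by this ratio, starting near 60 hours. Scrape and clarify cold without sonicating, then fix immediately, because fixation cannot reverse refolding. Try a formaldehyde series extending beyond both ends of 0.016–0.18%, plus an untreated control, for 12–24 hours at room temperature. Too little allows decay, while too much destroys binding. Take the middle of the range preserving both ratio and total F.

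Dialyze into 550 mM sodium chloride and store at −80 °C. Verify inactivation before sorting, and recheck the ratio after labeling and storage.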